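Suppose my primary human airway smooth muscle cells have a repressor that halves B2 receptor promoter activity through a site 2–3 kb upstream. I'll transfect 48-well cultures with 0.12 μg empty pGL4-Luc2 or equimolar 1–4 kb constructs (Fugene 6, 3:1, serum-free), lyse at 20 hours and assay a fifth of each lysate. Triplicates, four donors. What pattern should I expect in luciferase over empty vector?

I'm picturing the repressor site as absent from the 1 and 2 kb constructs and present in the 3 and 4 kb ones, so I need to ask whether anything else could create or erase a twofold step between those pairs.

My first thought is that primary smooth muscle cells transfect inefficiently, and only a fifth of each lysate gets read. But poor uptake within a donor lowers every construct's signal together, and Luc2 is sensitive enough that a small transfected fraction usually suffices. It would matter if the promoter signals approached the instrument blank, which seems unlikely and would be obvious in the raw counts. A dim empty vector could make the absolute fold values noisy, but that shared denominator cancels when I compare constructs.

What doesn't quite cancel is plasmid size. With a backbone of about 4.2 kb, equimolar amounts run from roughly 0.15 μg for the 1 kb construct to 0.23 μg for the 4 kb one, and Fugene rises in proportion. More complex could improve delivery or stress the cells, while larger plasmids tend to be delivered somewhat less well. That could tilt the whole series. However, the decisive 2 and 3 kb constructs differ by only about 16% in size and mass, and delivery would have to change about twofold across that gap to mimic or hide the repressor. I'd expect a modest drift instead. Topping up to equal DNA mass with inert carrier would remove the dose difference.

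So, assuming no other strong elements in these fragments, I expect the 1 and 2 kb constructs to be similar and well above empty vector, with a drop to about half at 3 kb that persists at 4 kb. If the short constructs gave tenfold over empty, for illustration, the long ones would give about fivefold. The absolute folds will vary between donors, but the step between 2 and 3 kb should show within each.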